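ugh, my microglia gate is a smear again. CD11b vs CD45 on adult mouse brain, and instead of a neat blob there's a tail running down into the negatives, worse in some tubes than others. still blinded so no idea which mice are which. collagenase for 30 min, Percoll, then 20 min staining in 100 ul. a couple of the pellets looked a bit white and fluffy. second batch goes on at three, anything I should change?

My best bet is myelin carryover, given the white, fluffy pellets. Myelin debris scatters into the cell gate, binds antibody nonspecifically and makes staining uneven between tubes. For three o'clock, I'd tighten the Percoll step and leave the digest alone.

- Mix each pellet thoroughly into at least 10 ml of 30% isotonic Percoll per brain, at room temperature. Spin at 700 g for 20 minutes with the brake off.
- Aspirate the whole myelin cap first, then move the pellet to a clean tube so nothing slides back off the walls. Wash in at least 10 ml. If it's still fluffy, repeat the Percoll.
- Dead cells are the next suspect. Include a viability dye, add about 50 µg/ml DNase I to the digest if you don't already, and keep everything cold after the gradient.
- Too little antibody for the bigger pellets is the third. Use Fc block and one master mix, drain tubes to the same residual volume, and resuspend fully. Your 20 minutes in 100 µl is fine for a clean pellet.

Before then, check whether the fluffy tubes were the smeary ones, and backgate the tail onto scatter and viability. Low forward scatter suggests debris, and viability dye uptake means dead cells. If the tail is live and cell sized, and the whole blob is dimmer, restain some leftovers with fresh antibody in a larger volume. Plot against time too, since a partial clog can smear a tube. If you can't separate debris on scatter, a cell-permeant nuclear dye such as DRAQ5 will do it, and myelin removal beads are the fallback for future preps.

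Stay blinded, but record each pellet's appearance and any protocol changes so you can account for batch. If the tail survives in clean, live, well-stained cells, keep it in the analysis and check it against genotype after unblinding, since reduced CD11b or CD45 could be real.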